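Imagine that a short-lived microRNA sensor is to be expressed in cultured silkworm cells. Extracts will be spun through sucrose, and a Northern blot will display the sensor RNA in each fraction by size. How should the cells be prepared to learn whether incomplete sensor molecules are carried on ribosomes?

Transcription supplies intact molecules, and decay converts them into transient fragments. Without supply, the intact pool falls as 2^(−t/h), where t is elapsed time and h is the half-life. Survivors keep yielding fragments, whose share therefore probably rises. In Drosophila S2 cells, a reporter's fragments are indeed weak with emetine alone and strong with prior shutoff, though how many form under emetine is unclear.

For silkworm cells, test one half-life of actinomycin D (5 µg/mL), then ten minutes of emetine (100 µg/mL). Compare polysomes with untreated cells, probe 5′ and 3′ separately, and include a mutant-site sensor.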